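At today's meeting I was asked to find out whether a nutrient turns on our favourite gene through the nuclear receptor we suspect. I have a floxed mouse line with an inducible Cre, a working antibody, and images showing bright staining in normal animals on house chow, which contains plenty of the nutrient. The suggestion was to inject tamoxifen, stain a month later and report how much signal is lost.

The chow has already switched this gene on, so staining could outlast deletion by weeks and falsely suggest independence. Extra waiting may not help. I'll withhold the nutrient early enough to keep the target low, delete the receptor, then refeed, leaving some mice of both genotypes depleted.

With induction defined as refed minus depleted signal, dependence is 1 − (knockout induction / control induction). Evidence across targets is thin, so I'll first check that mine falls on withdrawal and recovers in refed controls. I'll also verify deletion and restrict my claim to induction.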